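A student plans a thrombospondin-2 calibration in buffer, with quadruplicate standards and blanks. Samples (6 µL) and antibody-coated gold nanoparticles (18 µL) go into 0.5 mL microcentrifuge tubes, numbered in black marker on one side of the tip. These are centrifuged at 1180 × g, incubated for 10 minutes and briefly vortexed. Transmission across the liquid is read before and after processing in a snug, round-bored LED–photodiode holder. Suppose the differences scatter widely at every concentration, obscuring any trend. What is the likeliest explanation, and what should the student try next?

Scatter that is equally wide at every concentration points to something that changes between readings independently of thrombospondin-2. The geometry narrows the search. The liquid totals only 24 µL, so it occupies the bottom few millimetres of the cone, and the beam must cross the tip. That is also where the number is written. A round bore fixes the tube's position but leaves it free to rotate, and the tube is removed and reinserted between the two readings.

Black ink absorbs strongly across the visible range. A stroke about a millimetre wide, in a beam a few millimetres across, could block roughly tens of percent of the light when facing the LED or detector, and very little when turned aside. The nanoparticle response is likely to be only a few percent to perhaps ten percent, again as a rough estimate. Subtracting the first reading cancels the ink only if the orientation is reproduced. Otherwise it creates a large difference of either sign, and each handwritten number obstructs the beam differently.

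The plastic itself also varies with rotation, through mould seams and uneven walls. In a snug holder, however, clear tubes probably vary by only a few percent. That could limit sensitivity, but it is much smaller than the effect of opaque ink. Droplets or bubbles left by vortexing could also disturb such a small volume, although these should be visible and would probably affect occasional tubes.

The likeliest explanation is therefore the marker ink rotating into and out of the light path. The student should repeat the calibration in fresh tubes labelled only on the caps, aligning the hinge with a mark on the holder for every reading and keeping the liquid in the tip. A quick confirmation is to read one marked and one unmarked tube of the same mixture at several rotations, without processing. The marked tube should swing widely, while the unmarked one shows the smaller variation due to the plastic.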